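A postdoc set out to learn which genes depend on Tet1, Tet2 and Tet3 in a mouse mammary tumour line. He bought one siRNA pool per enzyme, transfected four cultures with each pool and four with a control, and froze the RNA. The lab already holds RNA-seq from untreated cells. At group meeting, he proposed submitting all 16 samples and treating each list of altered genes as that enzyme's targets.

The proposal assumes that this line makes all three enzymes, and nobody has looked. Tumour lines can lack even widespread chromatin regulators. In human HepG2 cells, NSD1 mRNA sits at around 1% of TBP or lower, although knockout phenotypes have been published there. An siRNA with nothing to silence still disturbs unintended transcripts, so it can deliver a convincing list of false targets.

Before submitting, he should convert each Tet gene in the untreated data to parts per million: divide its value by the protein-coding total and multiply by 1,000,000. He should compare it with Tbp and distrust anything under roughly 1 part per million. Next, he should assay his own cells by RT-qPCR and immunoblot against mouse cells known to express each gene, checking raw Ct values against reactions without reverse transcriptase.

If all three fall from clear baselines, the design stands. If one is undetectable, its four libraries would be better spent on independent siRNAs or a double knockdown of the other two, with total siRNA matched across arms.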